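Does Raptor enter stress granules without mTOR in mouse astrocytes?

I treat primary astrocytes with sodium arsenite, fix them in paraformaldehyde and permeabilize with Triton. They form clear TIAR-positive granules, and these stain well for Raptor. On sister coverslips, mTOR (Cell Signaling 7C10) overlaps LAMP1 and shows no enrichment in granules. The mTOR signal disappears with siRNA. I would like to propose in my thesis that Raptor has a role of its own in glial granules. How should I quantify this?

Try another mTOR antibody before you propose that. Clone 7C10 reveals the lysosomal population and can leave granules dark even when a different antibody finds mTOR there. Your siRNA shows that the visible signal is specific, but it says nothing about protein that was never stained.

Prepare matched coverslips, with and without arsenite. Stain one of each pair with 7C10 and LAMP1, and its partner with Santa Cruz sc-1549-R and TIAR. Keep them apart because both mTOR antibodies are rabbit. If you cannot obtain sc-1549-R, or it fails in mouse cells, screen antibodies to other mTOR epitopes on treated astrocytes.

For each antibody, divide the mean signal within its marker mask by the mean in adjacent cytoplasm. The two ratios cannot tell you how total mTOR is shared out. Repeat the siRNA with the new antibody, checking that granules still form but lose their mTOR staining.

That control matters because the evidence for this selectivity is qualitative and cross-reactivity has not been ruled out. The pattern is known from HeLa cells, so confirm it in yours.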